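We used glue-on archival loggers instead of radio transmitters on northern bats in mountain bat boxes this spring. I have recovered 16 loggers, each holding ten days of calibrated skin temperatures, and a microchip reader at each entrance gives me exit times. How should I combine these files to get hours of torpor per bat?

Set your thresholds from the full logger records. Whatever the instrument, bats in cold roosts can read low for days and even at exit, so using exit temperatures or the mode as your baseline can hide torpor.

For each bat, find the 80th percentile of all valid on-animal readings, subtract 3°C, and total the time in bouts below that value. This is a working rule without physiological validation, so inspect every trace. The percentile must fall within truly warm periods, which need to exceed about a fifth of the record. Otherwise, report that bat's hours as a minimum.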